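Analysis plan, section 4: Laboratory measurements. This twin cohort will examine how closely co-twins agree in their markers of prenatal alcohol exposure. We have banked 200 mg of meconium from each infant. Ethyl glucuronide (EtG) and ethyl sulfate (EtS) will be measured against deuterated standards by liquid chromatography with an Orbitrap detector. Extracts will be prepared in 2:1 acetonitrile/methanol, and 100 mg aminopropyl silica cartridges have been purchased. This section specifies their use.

The customary eluent, ammonia in methanol, recovers both markers but also releases meconium interferences, and high mass resolution cannot undo ion suppression. We will therefore deliver ammonia in acetonitrile, which releases EtS while EtG and the interferences remain bound.

Cartridges will be conditioned with methanol and then 1% aqueous formic acid, loaded, washed with methanol and vacuum-dried for 3 minutes. All reagent additions will be 1 mL, freshly prepared by volume. EtS will be collected in 5:95 ammonium hydroxide (25% stock)/acetonitrile. Only then will 1% formic acid in methanol be applied, carrying interferences to waste without stripping EtG. After another methanol wash and 3 minutes of drying, EtG will be collected in 3% formic acid in methanol.

Fractions will be evaporated separately under nitrogen at 50 °C to avoid forming signal-suppressing ammonium formate, then combined in 100 µL of 0.1% aqueous formic acid. Calibration will be matrix-matched. Because evidence across sorbent brands is lacking, we will assay every fraction from spiked blank meconium before thawing cohort specimens.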